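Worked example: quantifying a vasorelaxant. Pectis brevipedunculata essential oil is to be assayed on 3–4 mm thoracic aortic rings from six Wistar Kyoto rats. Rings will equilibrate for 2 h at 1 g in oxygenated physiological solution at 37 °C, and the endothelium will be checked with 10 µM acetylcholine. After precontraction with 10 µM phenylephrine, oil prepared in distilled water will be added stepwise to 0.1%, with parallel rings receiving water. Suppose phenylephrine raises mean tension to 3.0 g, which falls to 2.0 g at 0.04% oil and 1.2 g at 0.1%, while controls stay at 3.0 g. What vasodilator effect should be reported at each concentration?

The first thing to settle is the denominator. Your rings rest at 1 g and reach 3.0 g with phenylephrine, so the active contraction is 2.0 g. The resting gram is mostly passive stretch, and including it would understate relaxation, giving 33% and 60%. Provided that 3.0 g is total tension, as you describe it, the falls of 1.0 g and 1.8 g should each be divided by 2.0 g.

Could those falls have come from fading contraction or dilution of the bath with water? Either would have to remove a noticeable fraction of a gram to alter the figures. Your parallel rings stay at 3.0 g, so with matched volumes and timing there is nothing to subtract.

The oil itself raises two other questions. It mixes poorly with water and can evaporate from a warm, bubbled bath, so the dissolved concentration may be below the amount added. That matters for a potency estimate, but it leaves the measured relaxation intact. Disperse the stock just before each addition and call the concentrations nominal. Also, 0.1% is roughly 1 mg/ml, or several millimolar for typical monoterpenes, enough that nonspecific membrane effects or injury could contribute. The graded response cannot exclude this, so check that contraction recovers after washout before claiming a reversible or specific action.

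Report 50% relaxation of the phenylephrine-induced contraction at 0.04% oil and 90% at 0.1%, against 0% in the water controls. For the final table, calculate each ring against its own baseline and plateau, then summarise across the six rats.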